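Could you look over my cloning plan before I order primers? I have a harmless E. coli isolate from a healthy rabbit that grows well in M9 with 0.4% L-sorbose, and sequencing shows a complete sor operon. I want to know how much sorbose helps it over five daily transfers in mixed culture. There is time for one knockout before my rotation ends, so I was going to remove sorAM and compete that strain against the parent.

Spend your knockout on an in-frame deletion of sorE, the sorbose-1-phosphate reductase gene. Cells lacking sorAM can keep growing on sorbose, probably by importing it through other phosphotransferase systems, so your competition could miss a real benefit. Evidence across strains is thin, so confirm that washed mutant cells cannot grow on sorbose alone over 72 hours. Then grow the mutant by itself in broth with and without sorbose. If sorbose slows it, try lower concentrations. If that sensitivity remains, report the competitive loss as starvation for sorbose plus inhibition by it.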